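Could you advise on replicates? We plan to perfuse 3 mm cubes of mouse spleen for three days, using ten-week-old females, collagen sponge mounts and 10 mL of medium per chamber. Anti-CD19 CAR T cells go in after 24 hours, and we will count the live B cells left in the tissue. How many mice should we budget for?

That depends on your background loss, since you are counting weakly attached cells in moving liquid. Flow tends to remove whatever isn't held. Splenic B cells may therefore leave treated and control cubes alike, shrinking the difference you want to detect, and more mice would not bring them back.

Human tonsil loses cells and viability between sponges, probably through loose anchoring. For spleen this is only a suspicion, so run a pilot first. Split each spleen between sponges and 0.5% agarose, using 300 µL at 40 °C per four cubes, and perfuse both. On day three, compare viability and retention, meaning tissue cells divided by cells in tissue plus medium.

Include CAR and untransduced T cells. In embedded human tissue, a few CAR T cells enter and deplete B cells within 48 hours. If spleen behaves likewise, calculate your mouse numbers from the embedded pairs.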